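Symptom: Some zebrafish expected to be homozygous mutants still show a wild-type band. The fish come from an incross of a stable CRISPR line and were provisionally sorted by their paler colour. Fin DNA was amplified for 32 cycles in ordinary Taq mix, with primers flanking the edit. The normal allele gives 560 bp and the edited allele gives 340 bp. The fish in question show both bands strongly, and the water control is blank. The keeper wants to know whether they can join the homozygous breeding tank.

Explanation: A wild-type band can mislead when it depends on a primer distinguishing the normal sequence from a small indel, since Taq tolerates such mismatches at 1.5 mM MgCl₂. Assays of that kind need an annealing gradient and a magnesium titration through about 0.8–1.0 mM. Reports conflict on whether the gradient alone will do, so anyone using one should try both on confirmed mutants.

This assay separates alleles by a 220 bp difference in length. Its primers are meant to bind both alleles, and mismatch tolerance would not turn the shorter allele into a 560 bp product. The upper band therefore has its usual meaning, and changing temperature or magnesium would serve no purpose.

Action: Record fish with both bands as heterozygotes and keep them out of the homozygous tank. Admit those showing only the 340 bp band, provided the usual wild-type and heterozygous controls read correctly. Take a fresh clip if a lane is blank or a label is doubtful. Treat colour as a rough guide only.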